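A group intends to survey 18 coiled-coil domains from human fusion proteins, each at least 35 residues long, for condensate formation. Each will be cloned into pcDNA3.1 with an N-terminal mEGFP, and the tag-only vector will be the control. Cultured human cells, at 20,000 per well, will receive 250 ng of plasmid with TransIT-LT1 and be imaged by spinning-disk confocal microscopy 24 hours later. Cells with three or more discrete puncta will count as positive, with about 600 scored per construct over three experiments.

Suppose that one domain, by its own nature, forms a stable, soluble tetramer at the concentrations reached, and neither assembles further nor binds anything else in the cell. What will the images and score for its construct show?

Let's draw what the cell makes: four helices in a bundle, each carrying one mEGFP. Each chain is at least about 31 kDa, so we have a particle of roughly 125 kDa or more, on the order of ten to a few tens of nanometres across. Our microscope resolves roughly 250 nanometres. At an illustrative concentration of one micromolar, each resolved volume holds on the order of a hundred particles, all moving in and out during the exposure. That gives us a smooth glow. To get a punctum, we need many molecules concentrated in one place, and a closed tetramer that binds nothing else cannot build that network.

Could the tag supply the missing links? Four fluorescent proteins on one particle can turn weak self-association into clustering, which the tag-only control would not reveal. But we are using monomeric EGFP, whose dimer interface is disrupted. Its remaining affinity is far too weak to matter at ordinary transfection levels.

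Could we mistake something else for puncta? A very bright or unhealthy cell may contain a few fluorescent specks, but to move our score appreciably, three or more would have to appear in a substantial share of cells. We have no reason to expect that from a stable, soluble protein much more often than from the tag alone.

So we expect diffuse fluorescence and a score at or near the tag-only background, probably zero to a few percent. The nucleus may look dimmer than in the control, because the tetramer passes through nuclear pores much more slowly than free mEGFP, but that does not count as puncta. The construct will correctly score negative for condensation, even though it oligomerises perfectly well.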